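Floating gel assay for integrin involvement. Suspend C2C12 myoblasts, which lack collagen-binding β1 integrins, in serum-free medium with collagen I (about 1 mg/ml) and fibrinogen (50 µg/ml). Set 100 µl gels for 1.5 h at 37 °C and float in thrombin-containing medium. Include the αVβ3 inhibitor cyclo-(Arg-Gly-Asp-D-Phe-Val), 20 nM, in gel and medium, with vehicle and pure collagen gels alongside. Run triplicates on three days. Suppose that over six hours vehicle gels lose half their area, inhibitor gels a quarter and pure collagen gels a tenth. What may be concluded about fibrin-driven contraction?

Fibrin-driven contraction depends substantially on αVβ3. Fibrin adds 40 percentage points of area loss above the collagen baseline, and the inhibitor reduces this to 15, removing roughly 60% of the effect. Injured cells would also contract less, but toxicity is implausible here: 20 nM is far below the micromolar concentrations at which this peptide is routinely used on cells, and the exposure lasts only hours. Any loosening of the cells' grip on fibrin is its intended action. The small change in pure collagen fits the absence of collagen-binding integrins. The remaining contraction may reflect incomplete blockade at this low dose and need not imply a second receptor.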